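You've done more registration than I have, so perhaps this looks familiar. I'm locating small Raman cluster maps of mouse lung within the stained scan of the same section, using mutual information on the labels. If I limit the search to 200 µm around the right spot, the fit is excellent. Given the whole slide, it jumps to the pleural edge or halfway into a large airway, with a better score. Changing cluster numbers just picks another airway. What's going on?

This looks like the score being drawn to empty space. Mutual information (MI) doesn't know what your labels mean, so Raman tissue lying consistently over an airway lumen counts as agreement, even if air has its own cluster. The pleura and large airways offer big, clean regions that can line up with your clusters by chance, while thin alveolar walls lose score with the slightest mismatch. A whole slide offers thousands of such chances, and changing cluster numbers leaves them available.

To confirm it, cross-tabulate the labels at the true and false positions. At the false one, you should see a Raman tissue cluster paired largely with empty space. Then I'd make these changes:

- Define tissue and air explicitly in both images, using the integrated CH stretch or another strong tissue band for Raman, and optical density for the stain. Do this before normalising the spectra, which disguises empty pixels.
- Maximise restricted mutual information, which penalises tissue paired with air while letting tissue clusters pair freely: RMI = MI + m·log(1−α) + b·log(1 + αm/b). Here m is the fraction of pixels that are air in exactly one image, and b in both. Use one log base, omit the last term when b = 0, and start with α = 0.25. Shifted septa are penalised too, so check that maps you've already placed land correctly for α from 0.2 to 0.4. Keep the alveolar spaces in the score, since their pattern is one of your best landmarks.
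- If false matches persist, reject windows whose air fraction differs from the map's by more than about 15 percentage points, adjusting that on the same maps. Shortlist the remaining positions by positive correlation between the two masks, blurred by a pixel or two to tolerate shifted septa, then refine the best 10 to 20 distinct candidates with RMI.

Switching to normalised mutual information may change the ranking, but it still lets tissue pair with air.

If the map then jumps to other plausible parenchyma with nearly equal scores, the field is probably too small to be unique. Your 200 µm search is a perfectly sound method in that case, provided its centre comes from independent evidence. Record the stage coordinates of each map and three or four landmarks, or take a brightfield overview on the Raman microscope and register that to the stain. For new maps, including a vessel or airway branch point makes them much easier to place.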